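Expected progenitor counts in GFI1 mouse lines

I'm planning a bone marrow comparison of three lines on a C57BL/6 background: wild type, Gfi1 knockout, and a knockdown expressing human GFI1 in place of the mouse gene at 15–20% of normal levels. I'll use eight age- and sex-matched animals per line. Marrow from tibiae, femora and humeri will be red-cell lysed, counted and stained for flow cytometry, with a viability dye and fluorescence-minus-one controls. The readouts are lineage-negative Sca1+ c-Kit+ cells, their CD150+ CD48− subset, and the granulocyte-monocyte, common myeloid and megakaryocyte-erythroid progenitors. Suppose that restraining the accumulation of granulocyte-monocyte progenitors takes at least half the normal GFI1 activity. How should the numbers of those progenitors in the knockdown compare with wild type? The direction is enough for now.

Your knockdown changes both the amount of GFI1 and its species, so I would first ask whether the human protein could itself shift progenitor numbers. To cancel the predicted effect, it would need to be roughly three times as active per molecule, lifting 15–20% expression to your 50% threshold. That is unlikely for a conserved repressor whose SNAG domain and DNA-binding zinc fingers are nearly identical between the species. A slightly weaker human protein would only push in the same direction. A full-expression human knock-in would help apportion the effect precisely, but you don't need it to predict the direction.

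Among the handling steps, red-cell lysis removes erythroid cells and can alter the denominator, while low GFI1 also depletes mature neutrophils. Either could shift progenitor percentages. However, brief lysis largely spares granulocyte-monocyte progenitors, and your marrow counts let you calculate absolute numbers from the same set of bones, so this should not create or hide a substantial expansion.

The staining reagent to watch is Fc block, since unlabelled anti-CD16/32 masks a marker that defines these progenitors. Staining with the fluorescent anti-CD16/32 first, as is usual for this panel, avoids that, and nothing in your plan suggests a problem.

You should expect more granulocyte-monocyte progenitors in the knockdown than in wild type. At 15–20% of normal expression, GFI1 activity should be well below the half needed to restrain their accumulation, so the change should be in the same direction as in the knockout, though not necessarily of the same size.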